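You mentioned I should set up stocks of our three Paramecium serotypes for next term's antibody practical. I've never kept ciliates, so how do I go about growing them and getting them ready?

I'd grow them in wheatgrass infusion with a food bacterium, assuming they're Paramecium tetraurelia or a close relative. Start about six weeks ahead.

1. Boil about 2.5 g of wheatgrass powder per litre, filter, buffer to pH 7 with disodium phosphate and autoclave. Adding 0.8 mg/L beta-sitosterol improves growth.
2. Inoculate with your supplier's recommended food bacterium, usually Klebsiella, a day before use.
3. Under a dissecting microscope, pipette several single cells per stock into separate 0.5 mL wells, then expand into loosely capped tubes. Use separate pipettes for each stock.
4. Feed weekly by transferring about 1 mL into 10 mL of bacterized medium, keeping the old tube as a backup. Follow each stock's recommended temperature, since changes in temperature or feeding can switch serotype.
5. Two weeks ahead, test every stock against all three antisera, trying twofold dilutions from 1:25 to 1:800 and a normal serum control. Heat the sera at 56°C for 30 minutes first to inactivate complement. Choose a dilution that immobilizes only matching cells within your class time.
6. In the final week, expand in shallow flasks to roughly 1,000 cells/mL, and retest the day before.

Boiled wheat grains in spring water make easy reserve cultures. Avoid untreated tap water and detergent residues, which can kill ciliates.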